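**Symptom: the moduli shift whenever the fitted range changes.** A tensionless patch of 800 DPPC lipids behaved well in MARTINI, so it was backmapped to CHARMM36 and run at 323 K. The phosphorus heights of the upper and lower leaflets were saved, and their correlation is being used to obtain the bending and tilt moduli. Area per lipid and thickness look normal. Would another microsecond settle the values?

The box size came from MARTINI. DPPC leaflets undulate together below a decoupling wavevector qd, about 1.1 nm⁻¹ there but only 0.82 nm⁻¹ in CHARMM36. Your box now has just two distinct wavevector magnitudes below 0.9qd, and extra time adds none. You need at least four, because qd must be fitted alongside both moduli.

Rebuild with about 1,800 lipids. Below 0.9qd, fit the leaflet height cross-spectrum C(q) to L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], where L is the box side, κ the bending modulus and κθ the tilt modulus. Budget a microsecond or more to approach 5% precision.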